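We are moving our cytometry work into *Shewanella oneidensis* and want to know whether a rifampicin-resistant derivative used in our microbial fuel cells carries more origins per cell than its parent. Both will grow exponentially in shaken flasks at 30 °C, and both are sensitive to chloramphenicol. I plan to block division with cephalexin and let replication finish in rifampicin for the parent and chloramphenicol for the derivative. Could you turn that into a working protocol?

Give the parent both treatments first, because your present design changes the strain and the drug together. In *E. coli* AS19 and MG1655, chloramphenicol yields higher chromosome counts than rifampicin, sometimes by a quarter or so. Such a gap would look just like the increase you are seeking. Even in *E. coli*, what one lab finds does not always hold in another, so whether your *Shewanella* shows it is something to test. Extra initiation in chloramphenicol is the favored interpretation, but you would need the same control whatever the mechanism.

1. Establish working doses. The *E. coli* recipe uses 300 µg/ml rifampicin or 200 µg/ml chloramphenicol, with 36 µg/ml cephalexin, for at least four hours at 37 °C. Take those doses as starting points, stay at your 30 °C, and check that division stops without lysis.
2. Establish the incubation time for each treatment. Sample until the DNA histogram resolves into separate peaks and the origin-to-terminus ratio by qPCR nears one. Chloramphenicol may need longer.
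3. Divide each of three exponential parent cultures between the two drugs, with cephalexin in every flask. Alongside them, treat three derivative cultures with chloramphenicol and cephalexin.
4. Fix and stain everything together, assign chromosome numbers to the peaks, and calculate the mean per cell for each sample.
5. Compare the parent's two sets of means against the replicate spread. Attractive peaks cannot replace this step, as they tell you only that replication ran to its end.

If both treatments finish and the parent's means agree, either is usable. Should you later need absolute origin numbers, check them with a method that involves no runout. For the present question, any disagreement means setting the rifampicin samples aside. Compare parent and derivative using their completed chloramphenicol samples, and label the values as chromosomes per cell after chloramphenicol runout.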